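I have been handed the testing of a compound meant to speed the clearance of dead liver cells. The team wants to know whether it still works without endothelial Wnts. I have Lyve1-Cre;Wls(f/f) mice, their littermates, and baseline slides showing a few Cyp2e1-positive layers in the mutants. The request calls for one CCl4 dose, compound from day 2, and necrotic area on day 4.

First I need something to clear. These mutants can escape detectable injury despite those stained layers, so clean sections could flatter the compound. Nor can I assume protection from staining, since other zonation mutants still suffer partial or full damage. I will pilot ALT/AST and necrosis in each genotype.

For the drug test, I will request Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, inject CCl4, and only then give three daily tamoxifen doses. I will compare clearance only if the day 2 bleeds, taken before any compound, show similar enzyme rises.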